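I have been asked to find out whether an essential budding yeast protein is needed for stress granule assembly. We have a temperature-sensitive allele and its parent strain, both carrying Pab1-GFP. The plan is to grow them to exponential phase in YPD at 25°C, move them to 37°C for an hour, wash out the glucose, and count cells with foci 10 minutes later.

The hour at 37°C is what catches my eye. In cells grown this way, that treatment inhibits glucose-deprivation granules all by itself, so I could get a nearly blank mutant even if the protein has nothing to do with assembly.

I need to see the parent's behavior first. I'll give it 0, 10 or 60 minutes at 37°C and count foci after 10 and 30 minutes without glucose, with fed cells alongside. My yardstick is unheated cells starved for 10 minutes, since granules normally begin resolving by 30. I don't know that starving longer brings them back, but if it does, I can consider counting later.

If the parent responds fully after the hour, the plan stands. If it stays low, I'll switch to 10 minutes in prewarmed 37°C medium. That may be too brief for our allele, so I need an independent activity assay. I'll call the protein necessary only if the shifted mutant loses both activity and granules while the shifted parent and unshifted mutant still make foci.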